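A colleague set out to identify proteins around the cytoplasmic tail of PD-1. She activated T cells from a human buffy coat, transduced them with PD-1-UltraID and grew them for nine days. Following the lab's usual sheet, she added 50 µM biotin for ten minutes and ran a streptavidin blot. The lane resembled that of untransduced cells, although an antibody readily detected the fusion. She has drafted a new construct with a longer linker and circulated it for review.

Recloning is premature. A functional UltraID fusion can look inactive after so brief a pulse in expanded primary T cells, which may need around tenfold more biotin and 10 to 100 times as long. Her next attempt should use **500 µM for 16 hours at 37°C**. Dividing T cells have a heavy demand for biotin, which might explain the difficulty, but that cause has not been demonstrated.

She should first put the existing construct into a cell line and apply the ten-minute protocol. If it labels there, the linker can stay. For fresh T cells, she should aim to transduce about one in five and sort the reporter-positive fraction, keeping expression modest.

The growth medium should retain its normal biotin, as withdrawal is reported to induce stress and inflammation. The supplement is best made aqueous, because reaching this dose from 50 mM in DMSO brings 1% solvent along. Careful washing before lysis will keep unused biotin from saturating the streptavidin beads.

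The recommended values have a slim basis, and the minimum time is unknown. She should therefore test four combinations: 50 µM and 500 µM, for 2 hours and for 16. Untransduced cells and UltraID on an inert protein of comparable size belong in the same experiment, at the same stage of activation, with every line also left without added biotin. The condition to keep is the lowest and shortest that stands well above that baseline and gives bands distinct from the control fusion. Before committing more cells, she should verify that it spares viability and leaves CD69 and cytokine secretion as they were.

If she later follows restimulation, parallel cultures labeled over successive 2 to 3 hour intervals will preserve timing, with whole lysates revealing shifts in abundance. APEX is a hazardous shortcut because peroxide may kill these cells. Finally, she should expect enrichment of established partners, such as SHP-2 when PD-1 is engaged, and rerun the screen before pursuing new candidates.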